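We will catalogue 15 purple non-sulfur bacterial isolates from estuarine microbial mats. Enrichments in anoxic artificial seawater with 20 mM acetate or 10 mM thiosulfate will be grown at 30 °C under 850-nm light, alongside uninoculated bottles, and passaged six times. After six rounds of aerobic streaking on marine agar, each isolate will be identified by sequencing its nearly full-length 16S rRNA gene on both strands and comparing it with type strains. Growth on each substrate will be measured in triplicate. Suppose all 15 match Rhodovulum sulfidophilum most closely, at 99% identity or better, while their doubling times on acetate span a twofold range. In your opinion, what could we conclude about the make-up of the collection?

Your identification rests on about 1,400 bases of a slowly evolving gene, so it helps to ask what you would see if the collection contained more than one species. At 99% identity, an isolate can differ from the type strain at roughly 14 positions, and distinct species in this family can differ by fewer. A mixture of R. sulfidophilum and a close sister species, particularly an undescribed one, could therefore give exactly your result. The usual threshold of about 98.7% is useful for separating species that fall below it, but exceeding it does not establish that two organisms belong together. Reading both strands improves accuracy without adding resolution.

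The growth rates cannot settle this. A reproducible twofold range, at matched illumination and inoculum condition, argues against 15 copies of one clone. However, strains of one species can differ that much, while separate species can grow at the same rate.

The isolation route also narrows what you recover. Six passages favour fast growers under your conditions, and aerobic streaking removes phototrophs that grow poorly in air. That could readily explain why every isolate is a Rhodovulum, so their uniformity says little about diversity in the mats, although it does not undermine the identifications themselves.

I would conclude that you have 15 physiologically varied Rhodovulum isolates closely related to R. sulfidophilum, probably representing several strains, with the number of species unresolved. Catalogue them as Rhodovulum sp., recording the closest match, and avoid describing the growth range as variation within one species. To decide that, obtain draft genomes and compare average nucleotide identity among the isolates and against the relevant type strains, using about 95–96% as the species boundary. Sequencing pufLM or rpoB would be a cheaper way to group them first.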